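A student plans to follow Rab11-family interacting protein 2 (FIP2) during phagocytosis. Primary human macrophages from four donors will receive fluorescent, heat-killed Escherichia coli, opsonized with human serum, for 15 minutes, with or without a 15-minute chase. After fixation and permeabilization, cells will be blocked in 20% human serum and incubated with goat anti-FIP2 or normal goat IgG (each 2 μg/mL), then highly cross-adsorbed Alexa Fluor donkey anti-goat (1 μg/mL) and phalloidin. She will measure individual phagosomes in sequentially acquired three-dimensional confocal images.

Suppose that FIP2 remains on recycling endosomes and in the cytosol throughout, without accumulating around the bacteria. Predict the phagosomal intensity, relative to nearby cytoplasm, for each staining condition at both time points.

The ratio of phagosomal to nearby cytoplasmic intensity should be about 1 for both anti-FIP2 and normal goat IgG, after the 15-minute pulse and after the chase. It may fall somewhat below 1 if the measured volume includes the bacterium, which displaces cytosol.

With anti-FIP2, the cells will show diffuse cytosolic staining and brighter puncta on recycling endosomes. The cytosol bordering a phagosome contains the same concentration of FIP2 as cytosol a little farther away, so there will be no bright rim. An endosome lying beside a phagosome may raise an individual reading, but will not produce consistent enrichment. With normal goat IgG, both regions will be dim, giving a similar but noisier ratio. Phalloidin should outline actin-rich cups and some new phagosomes at the first time point, with fewer after the chase, and FIP2 will not follow that pattern.

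One might wonder whether the bacteria could capture the staining antibodies and imitate recruitment, since they are coated with human immunoglobulin and goat IgG can include antibodies against E. coli. For this to matter, the secondary would have to recognize human IgG, or the goat antibodies would have to find plenty of unoccupied bacterial sites. Highly cross-adsorbed anti-goat secondaries are normally depleted of reactivity to human IgG. The 20% serum block also supplies roughly 2 mg/mL of human IgG, about a thousand times the primary concentration, including antibodies that cover common E. coli surface antigens. Only a tiny fraction of the 2 μg/mL goat IgG would recognize those antigens, and E. coli lacks the protein A that makes Staphylococcus aureus troublesome in such staining. Appreciable false signal is therefore unlikely, and sequential acquisition limits bleed-through from the bacterial label.

She should see no phagosomal enrichment with either antibody at either time.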